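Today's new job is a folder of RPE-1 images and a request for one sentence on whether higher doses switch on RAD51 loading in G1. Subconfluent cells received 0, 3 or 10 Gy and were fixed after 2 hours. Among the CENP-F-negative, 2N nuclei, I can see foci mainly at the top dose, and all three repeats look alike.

For now, my sentence can only say "in G1 at fixation." Cells hit in G2 or mitosis can divide within 2 hours, even after 10 Gy, and pass their damage to daughters that fit my gate. Brief EdU labeling would miss them because replication was already over. I will repeat each dose, including zero, with and without nocodazole from 1 hour before irradiation through fixation. Sham-subtracted G1 signal that survives the block supports loading in G1. If it disappears while S/G2 cells still form foci, I was probably counting those daughters.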